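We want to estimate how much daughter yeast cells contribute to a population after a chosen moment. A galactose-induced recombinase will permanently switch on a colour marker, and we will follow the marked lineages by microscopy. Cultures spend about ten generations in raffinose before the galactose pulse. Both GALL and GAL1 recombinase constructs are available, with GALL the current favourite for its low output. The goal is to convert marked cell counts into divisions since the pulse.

Counting divisions assumes that marking begins at the pulse. With switching probability p per generation, a fraction 1 − (1 − p)^10 is already marked, so basal expression matters. That depends on repression, which induced strength does not measure. GALL is roughly 50-fold weaker than GAL1 yet leakier in raffinose, probably because losing one paired Gal4 site weakens Gal80 repression. Using stable single-copy reporters, therefore, minimize leak = (raffinose signal − autofluorescence)/(induced GAL1 signal − autofluorescence), with medium-matched blanks. Expect GAL1 to win. Fluorescence does not give p, so also count marked cells before the pulse.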